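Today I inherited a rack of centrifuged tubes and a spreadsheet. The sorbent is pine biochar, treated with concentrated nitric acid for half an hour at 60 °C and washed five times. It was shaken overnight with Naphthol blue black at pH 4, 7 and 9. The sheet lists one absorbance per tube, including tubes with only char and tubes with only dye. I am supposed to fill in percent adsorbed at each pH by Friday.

I can't fill in that column yet. Nitric-oxidized char can keep shedding brown material despite washing, and this seems to bind dissolved dye, moving its band roughly 35 nm to the red. I would probably count dye still in solution as adsorbed. My char-only tubes correct for the brown color alone.

So I need whole spectra at every pH. I'll scan all three kinds of supernatant, subtract char-only from test, and see whether peak position and shape match dye-only within replicate scatter. Binding is only an inference, but I can probe interference directly by adding known dye amounts to solid-free char leachate and comparing blank-corrected spectra with buffer standards.

Wherever shape and response hold, I'll enter 100 × (C0 − Cf)/C0, using the control and residual concentrations respectively. Wherever the band moves, I'll enter "not quantifiable by this assay" and describe the leaching and shift. Following the peak won't help, since bound dye may absorb differently. Those cells would need something like a validated extraction of dye from the solid.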